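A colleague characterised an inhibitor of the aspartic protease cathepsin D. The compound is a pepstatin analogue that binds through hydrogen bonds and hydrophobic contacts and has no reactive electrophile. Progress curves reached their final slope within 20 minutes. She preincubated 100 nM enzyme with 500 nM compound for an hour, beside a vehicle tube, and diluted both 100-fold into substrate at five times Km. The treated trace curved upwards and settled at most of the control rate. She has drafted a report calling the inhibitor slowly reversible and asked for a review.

The usual practice is to preincubate until inhibition has levelled off and then dilute, and its weakness is that lost activity need not mean finished chemistry. A mild Michael acceptor, such as an unsaturated ester, can hold an enzyme in a dissociable complex for hours before bonding permanently. Such compounds need recovery compared after about 1 and 12 hours, with equally aged controls, before anyone calls them reversible.

This compound has no reactive electrophile, so there is no slow bond-forming step to wait for. An hour comfortably covers the observed onset of binding. Her design is appropriate, and she can complete the ordinary analysis with the traces she has.

1. She should confirm that the vehicle trace is linear throughout the reading. That shows that substrate depletion and enzyme decay are not distorting the rates.
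2. She should fit the treated trace to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. Here P is product at time t, vᵢ is the rate just after dilution, vₛ is the settled rate, and k is the rate constant for recovery.
3. She should calculate R = vₛ/v(control), using the vehicle tube that stood for the same hour.
4. She should compare any shortfall with the inhibition expected from the 5 nM compound left after dilution. A potent reversible inhibitor can still occupy some enzyme at that concentration, so recovery need not be complete.
5. She should report k as an observed recovery constant. It approximates the dissociation rate constant only when rebinding is negligible, and the half-time of recovery is 0.693/k.
6. She should state the concentrations, temperature, dilution factor and one-hour preincubation beside the result.

The upward curvature and substantial recovery support her conclusion that this is a reversible inhibitor that dissociates slowly. The report can go forward without an overnight incubation.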